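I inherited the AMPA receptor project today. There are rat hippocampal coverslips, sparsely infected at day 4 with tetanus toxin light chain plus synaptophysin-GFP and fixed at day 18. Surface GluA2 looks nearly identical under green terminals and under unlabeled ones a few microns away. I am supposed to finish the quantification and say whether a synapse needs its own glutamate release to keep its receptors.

What tells me those unlabeled terminals release anything? A trace of this enzyme can cut VAMP2 without visible GFP, so I may be comparing silent with silent. Neither a harsher cutoff nor more synapses would fix that.

I'll infect sister cultures in parallel, equally sparsely, with toxin or reporter-only virus, then compare GluA2 under green terminals in each, on GFP-negative cells, using coverslips as replicates. Evidence on how common this is remains thin, so I'll also stain our neighbors for uncleaved VAMP2. The null could be real, but today it is inconclusive.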